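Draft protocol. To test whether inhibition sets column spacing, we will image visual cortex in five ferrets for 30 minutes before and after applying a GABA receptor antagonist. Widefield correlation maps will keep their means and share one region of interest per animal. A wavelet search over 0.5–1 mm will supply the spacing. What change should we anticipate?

Comments. The treatment could erase the very pattern being sized. An estimator with no way of answering "none" then reports on whatever is left, possibly the border of the data.

If disinhibition makes the whole field fire together, expect a long wavelength, probably set by the region's edges. Lost modularity could thus read as a modest, reproducible widening. Because wavelets can assign a credible spacing to a map without columns, add these steps.

1. Inspect both conditions for repeating patches.
2. Fill each animal's region with a constant correlation and fit it identically.
3. In each condition, test real against uniform wavelengths, paired by animal, and report the difference with its confidence interval.
4. Claim altered spacing only if both conditions show patches and depart from the uniform result. Otherwise, state where spacing could not be established.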